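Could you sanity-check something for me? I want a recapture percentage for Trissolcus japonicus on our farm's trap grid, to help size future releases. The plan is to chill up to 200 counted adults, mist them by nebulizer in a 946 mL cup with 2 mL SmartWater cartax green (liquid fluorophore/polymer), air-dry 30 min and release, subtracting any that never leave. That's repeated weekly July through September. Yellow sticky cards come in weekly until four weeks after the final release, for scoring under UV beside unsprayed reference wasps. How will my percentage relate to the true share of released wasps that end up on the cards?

The readout is green emission from dried fluorophore on a trapped wasp under UV. The calculated percentage will match the true share if released wasps remain recognisable and other insects are not mistaken for them.

The signal could be lost through grooming, abrasion or sunlight. However, a fine mist reaches sutures, wing bases and other places that are hard to groom, and the polymer dries into an adherent deposit designed for durable forensic marking. Adults do not moult, and scoring needs only a remaining speck. Most captures should occur within days to a couple of weeks of release, followed by at most a week outdoors on the card. As a rough illustration, if a tenth of captures were old wasps and a fifth of those had lost their marks, a true 3% would read as 2.94%. A serious undercount would require widespread early loss, which is unlikely for this material.

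The same signal might come from cuticle, glue or fluorescent debris, and the yellow card could reduce contrast. If no released wasps were caught at all, the cards would show background glow, stray lint and perhaps wild Trissolcus resembling the unsprayed references, without bright green deposits on their bodies. Viewing the references on the same card and glue makes that distinction straightforward. Transfer of dried marker to wild wasps should be negligible.

The percentage should therefore closely approximate the true share of released wasps that end up on the cards, with at most a slight undercount. It should be calculated as all marked recaptures divided by all wasps that left, pooled across the season, because one colour cannot distinguish weekly batches. Four further weeks of trapping should include nearly all late captures. The figure is suitable for sizing releases to obtain a desired catch on this grid under similar conditions.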